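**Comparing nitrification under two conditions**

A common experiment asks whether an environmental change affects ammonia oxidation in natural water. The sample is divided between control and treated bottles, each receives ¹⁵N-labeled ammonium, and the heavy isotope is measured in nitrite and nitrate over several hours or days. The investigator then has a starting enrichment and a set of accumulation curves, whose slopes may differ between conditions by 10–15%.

Measure ammonium's ¹⁵N fraction repeatedly in every treatment, and use it as follows:

Rate = ¹⁵N accumulation rate / time-averaged fraction.

Using the starting fraction underestimates oxidation because the community continually releases unlabeled ammonium. A treatment that accelerates this release can appear 10–15% inhibited with oxidation unchanged, however reproducible and linear the curves.

Where the fraction cannot be followed, incubate parallel bottles with ¹⁵NO₂⁻ and estimate oxidation from gross production of unlabeled nitrite. An apparent decrease can vanish under this test. Without either check, report apparent rates and leave inhibition undecided.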